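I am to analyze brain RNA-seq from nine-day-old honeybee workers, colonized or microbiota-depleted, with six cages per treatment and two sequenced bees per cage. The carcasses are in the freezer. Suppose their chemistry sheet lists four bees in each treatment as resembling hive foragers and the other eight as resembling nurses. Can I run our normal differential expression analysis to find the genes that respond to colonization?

These counts come from cages whose workers turn nurse-like or forager-like by day 8, despite sharing an age and a dark incubator. State separates around ten times as many brain genes as microbiota does, so I would worry if one treatment contained more forager-like bees. That could fake an effect or bury one.

Here the share is one third on both sides, among the very bees that were sequenced. Unequal shares therefore can't explain a treatment difference, and I have no reason to reselect brains. I'll keep all the samples and run the normal analysis, accounting for cage.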